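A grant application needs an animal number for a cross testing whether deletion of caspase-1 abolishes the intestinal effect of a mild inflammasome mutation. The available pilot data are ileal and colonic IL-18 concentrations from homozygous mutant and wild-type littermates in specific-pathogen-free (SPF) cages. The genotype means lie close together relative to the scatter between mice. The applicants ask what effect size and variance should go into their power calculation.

Start with an approximate model. A wild-type reading is B, the large, variable amount induced by commensals. A mutant reading is B + M, where M is the mutation's contribution.

For 80% power at two-sided 5% significance, each group needs about 16s²/M² mice, where s is the within-group standard deviation. Variation in B inflates s, and M itself may shrink when microbes already drive processing. Co-housing equalizes average B but leaves both problems.

Germ-free housing brings B near zero, while M can survive. Therefore, rederive the line and pilot both genotypes, germ-free and SPF, matched for age and sex and assayed together. For each segment, calculate:

D = mutant mean − wild-type mean

Interaction = D(germ-free) − D(SPF)

An interaction convincingly above zero supports masking. If germ-free mutants also show stronger cleaved 18 kDa bands, plan the cross germ-free, using that condition's D and s.

This model has only thin experimental support. Verify that B falls by comparing the wild-type groups, and retain SPF animals because M might itself require microbes.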